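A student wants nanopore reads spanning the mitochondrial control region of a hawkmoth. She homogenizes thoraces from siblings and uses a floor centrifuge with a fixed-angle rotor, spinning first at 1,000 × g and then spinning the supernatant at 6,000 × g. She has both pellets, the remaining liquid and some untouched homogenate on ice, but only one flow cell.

**1. Should she sequence the second pellet?**

Probably not. Abundant nuclear DNA escapes the first spin and sediments here, so she should expect no gain over homogenate, whatever the sequencer.

**2. Where should she look instead?**

She should centrifuge the remaining liquid at 13,000 × g and extract that pellet. The preceding spin has already removed much of the nuclear material.

**3. How can she confirm the settings for her species and rotor?**

She should vary the middle spin from 2,000 to 8,000 × g, measure mitochondrial-to-nuclear ratios in pellets and homogenate by qPCR, and select the richest final pellet with sufficient DNA.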